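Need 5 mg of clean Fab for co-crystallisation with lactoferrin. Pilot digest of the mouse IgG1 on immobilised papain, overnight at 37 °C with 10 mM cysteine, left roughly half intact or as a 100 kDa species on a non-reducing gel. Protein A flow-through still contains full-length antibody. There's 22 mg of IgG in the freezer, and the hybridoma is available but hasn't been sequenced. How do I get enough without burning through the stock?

I'd switch to immobilised ficin and finish with size exclusion. Mouse IgG1 is relatively resistant to papain, and your 100 kDa band is probably F(ab')2. It also binds Protein A weakly in ordinary buffers, which explains the antibody in your flow-through.

1. Pilot with 0.5 mg of IgG in 0.1 M citrate, pH 6.0, with 5 mM EDTA and 25 mM fresh cysteine, using the supplier's resin ratio. Low cysteine favours F(ab')2. Mix end over end at 37 °C and sample at 1, 3, 5 and 8 hours.
2. Quench gel samples with about 50 mM iodoacetamide before heating, or residual cysteine will create misleading fragments. Choose the earliest time giving mostly Fab, at 45 to 50 kDa on a non-reducing gel.
3. Digest 7 mg at the same concentration and resin ratio. Wash the resin to recover trapped Fab, then desalt promptly.
4. Pass it over Protein A with both sample and column in 1.5 M glycine, 3 M NaCl, pH 8.9, or a commercial mouse IgG1 binding buffer. This step matters because Fc runs with Fab on size exclusion. Avoid Protein G, which can also bind mouse IgG1 Fab.
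5. Run the flow-through on Superdex 200 in 20 mM HEPES, 150 mM NaCl, pH 7.5, to remove IgG and F(ab')2. Save those fractions for redigestion, along with your papain leftovers, keeping the papain-derived Fab separate because its ends may differ.
6. If recovery is good, digest another 8 mg. The combined 15 mg can theoretically give 10 mg of Fab, so 5 to 7 mg is realistic, with 6.5 mg of IgG in reserve.

If ficin disappoints, pilot freshly activated soluble papain at 1:100 and 1:20 by weight, stopping with iodoacetamide.

Meanwhile, thaw the hybridoma to make more IgG and send a pellet for variable-region sequencing. You'll need the sequence to build the structure anyway, and it gives you recombinant Fab as a fallback.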